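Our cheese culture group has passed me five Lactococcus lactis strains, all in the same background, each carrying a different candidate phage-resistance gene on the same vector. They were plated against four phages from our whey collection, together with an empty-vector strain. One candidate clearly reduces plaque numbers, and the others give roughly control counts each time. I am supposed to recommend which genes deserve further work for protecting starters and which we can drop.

What matters in a vat is how much the phage multiplies, and these counts only tell me how often it starts a visible plaque. A gene could cut the yield of every infection severalfold without removing any plaques, and that cut would compound over successive cycles. More plates would have the same weakness. Before dropping anything, I need liquid replication measurements for all twenty pairs.

First I will grow the candidates and control to equal exponential density in glucose M17 at 30 °C, with calcium for phage infection and any induction kept identical. I must check growth rates, since a sluggish host can produce less phage without defending itself.

Next I will add 0.001 to 0.01 phage per cell, with an equal dose in sterile medium as my input. Lactococci are normally grown without shaking, so I will mix well and incubate them all that way. Three hours is only a starting guess. For each phage, a pilot must find a dose and time at which the control has amplified at least a hundredfold but has not plateaued.

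Then I will spin out the cells and titer every supernatant on the permissive parent, so the genes cannot act again during counting. Dividing final titer by input gives R, and log10(control R / candidate R) gives protection. I will report means and uncertainties from at least three biological replicates.

If the control amplifies well, R at or below about one means no net replication, while a higher R consistently under the control means partial defense. If it hardly amplifies, I must adjust and repeat. Residual input limits what I can measure, and cycle times vary, so I will rank within each phage.

The evidence favoring liquid comes from a single abortive-infection family in enteric bacteria, and may not carry over to lactococci. Putting both assays side by side will show me. The candidate that reduces plaques stays, and I will mark a pair "no defense detected" only if both come back negative.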